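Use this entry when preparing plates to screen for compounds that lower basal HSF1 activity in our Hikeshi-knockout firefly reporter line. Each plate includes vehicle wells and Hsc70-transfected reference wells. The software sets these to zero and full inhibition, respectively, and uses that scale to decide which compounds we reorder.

1. Transfect reference wells with Hsc70 carrying a classical nuclear localization signal, because excess ordinary Hsc70 cannot compensate for the missing importer.
2. Confirm nuclear staining and reduced HSPA1A mRNA, so that the reference represents real repression.
3. Keep untargeted Hsc70 out of the calibration. It can raise luminescence, perhaps by stabilizing cytoplasmic luciferase. Evidence across cell lines is lacking, so check this in spare wells.
4. Calculate percent inhibition as 100 × (vehicle − compound) / (vehicle − reference) only if the reference is dimmer than vehicle. A brighter reference reverses the ranking.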